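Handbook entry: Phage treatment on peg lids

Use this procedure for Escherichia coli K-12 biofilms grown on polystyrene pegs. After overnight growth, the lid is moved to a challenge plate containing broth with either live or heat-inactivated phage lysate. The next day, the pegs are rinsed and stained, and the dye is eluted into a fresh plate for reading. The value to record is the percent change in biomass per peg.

1. Include challenge wells in which an equal volume of plain broth replaces the lysate. Heated lysate can build biofilm, so using it as the reference can overstate clearance and mask stimulation.
2. Subtract sterile-peg blanks to remove background dye, then average each group within the run.
3. Record 100 × (treated − broth) / broth separately for live and heated lysate, because either may change biomass.
4. Check the heated-to-broth ratio for every phage and host, since laboratories disagree about this effect. Only a ratio near one makes the references equivalent.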